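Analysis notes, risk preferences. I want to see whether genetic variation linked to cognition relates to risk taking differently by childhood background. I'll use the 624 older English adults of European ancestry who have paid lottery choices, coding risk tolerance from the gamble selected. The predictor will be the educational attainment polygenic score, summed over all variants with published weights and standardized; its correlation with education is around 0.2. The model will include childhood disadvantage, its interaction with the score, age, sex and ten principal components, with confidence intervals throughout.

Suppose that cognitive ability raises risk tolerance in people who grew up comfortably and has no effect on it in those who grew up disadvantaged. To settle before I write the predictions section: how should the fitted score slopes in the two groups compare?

The expected slope is slightly positive in the comfortable group and near zero in the disadvantaged group. With disadvantage coded as 1, that means a positive score coefficient and a negative interaction of about the same size. The fitted difference will be small relative to its uncertainty.

The direction follows because people with higher scores have somewhat higher cognitive ability on average. Where ability raises risk tolerance, the score inherits a fraction of that effect. Where ability does nothing, there is nothing to inherit through that route.

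The score also picks up traits such as openness and neuroticism, so could personality overturn the comparison? A personality effect common to both backgrounds would move both slopes together and leave their difference intact. To erase the difference, it would have to vary by background, in the opposing direction, and be as strong as the cognitive route. The score's links to these traits are weak, and nothing in the supposition suggests such a pattern, so I'll keep the prediction.

For a rough size, suppose the score correlates about 0.2 with cognition, as it does with education, and cognition has a standardized effect of 0.2 to 0.3 in the comfortable group. The slope there would be about 0.04 to 0.06. If a third of the 624 participants were disadvantaged, the standard errors would be about 0.05 for the comfortable slope, 0.07 for the disadvantaged slope and 0.085 for their difference. The estimates would fall in the predicted order only about 70% of the time, and the interaction's interval would usually include zero.

The predictions section will read: "We expect a weak positive association between the score and risk tolerance after a comfortable childhood, and little or none after a disadvantaged one. Given the available precision, a nonsignificant interaction would not count against this hypothesis."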